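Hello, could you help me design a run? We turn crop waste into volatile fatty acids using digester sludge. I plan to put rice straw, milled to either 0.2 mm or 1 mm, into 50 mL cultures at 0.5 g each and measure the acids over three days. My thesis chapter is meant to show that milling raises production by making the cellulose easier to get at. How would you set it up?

Begin by comparing fine and coarse inert particles with particle-free cultures, all fed the same carbon. Straw alone can't separate easier feeding from other effects of particles. With human stool communities in minimal medium and 5% glucose, glass beads modestly increase short-chain fatty acids at 24 hours, especially finer beads. That result isn't consistent across labs and may not extend to sludge, so check it there.

Wash and autoclave 0.2 mm and 1 mm beads. Using one sludge batch throughout, test each at 0.5 g and 12.5 g per culture, since glass can have much less surface than straw. Run bead and bead-free bottles with 5% glucose in minimal medium, and also in your medium with glucose sufficient to match the straw's approximate yield. Measure acids and pH at 24 hours and at your endpoint.

If replicates agree and nothing rises, glass matters little in those conditions. A rise only at 12.5 g is inconclusive. Follow any rise with bead-soaked, bead-free medium to test for leaching. If fine beats coarse at equal mass, don't subtract it, and write that cellulose access may explain only part of the milling benefit.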